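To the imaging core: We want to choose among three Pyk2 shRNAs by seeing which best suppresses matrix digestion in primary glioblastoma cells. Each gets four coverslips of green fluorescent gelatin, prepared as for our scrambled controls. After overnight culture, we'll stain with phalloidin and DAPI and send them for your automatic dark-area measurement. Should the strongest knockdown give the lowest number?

Reply: Your measurement relies on a thin coating staying put under cells that you have altered. Adhesion that suffices in one condition can fail in another, and whatever comes away distorts the readout. Cultured intestinal glands, for instance, can detach in a magnesium-free buffer that a gut cell line tolerates, probably because their adhesion proteins need magnesium. Their loss can then pass for increased hormone secretion.

For you, the vulnerable attachment is between gelatin and glass. Our software calls any bare glass digestion, so an effective shRNA could rank last and be discarded.

Pyk2 knockdown can make some primary glioblastoma lines fold and tear a coating that holds under controls, probably by increasing cell tension. Please have someone inspect the raw gelatin and actin images for all three constructs, blind, before we threshold. Digestion typically leaves dark dots without bright rims, while a sharp gap beside bright, bunched gelatin suggests a tear. We'll exclude outlined tears and folds from both the background estimate and the degradation mask, count nuclei in the remaining regions, and report torn area separately. Leave a construct unranked if its tears can't be distinguished from digestion.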